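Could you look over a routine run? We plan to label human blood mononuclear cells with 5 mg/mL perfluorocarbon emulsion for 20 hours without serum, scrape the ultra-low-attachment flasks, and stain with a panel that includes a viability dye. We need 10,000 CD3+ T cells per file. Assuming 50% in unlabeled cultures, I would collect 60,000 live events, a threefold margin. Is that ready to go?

Most people would ask about dead cells after a night without serum, but your dye excludes them and you stop on live events.

What caught my attention was borrowing a frequency from one culture to predict the harvest of another. That fails when treatment makes the wanted population much harder to collect or recognize than its neighbors. With this label, CD11b+CD14+ monocytes can read 8- to 17-fold low despite scraping and good viability, possibly through sticking or CD14 internalization. Anyone counting those should expect 5–12% of baseline and check their recovery separately.

Your target, though, is T cells, and lymphocyte frequencies change only modestly under these conditions. You expect about 30,000 per file, and would still meet your goal if their share fell to 17%. The ordinary margin is ample, so go ahead with 60,000 live events.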